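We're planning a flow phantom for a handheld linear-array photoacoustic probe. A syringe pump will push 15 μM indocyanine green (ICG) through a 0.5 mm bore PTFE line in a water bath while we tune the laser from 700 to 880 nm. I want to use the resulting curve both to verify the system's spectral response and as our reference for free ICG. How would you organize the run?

Give the instrument check to inorganic standards, because an odd ICG curve cannot tell you whether the system or the sample is responsible. On a TriTom, 26.5 μM ICG in 0.81 mm PTFE shows up as a ring, with a spectrum approximately 20 nm redder than its cuvette's and less difference between the bands. That result is unproven for your probe, concentration and flow, so start by testing for it rather than subtracting 20 nm.

Lay identical lines of copper sulfate, nickel sulfate and water at the dye's depth. Make the sulfates up to a peak optical density of 1 per centimeter, and take cuvette spectra of all three absorbers. Image across the lines and compare the dye's profile with theirs, since a linear array can emphasize any tube's edges.

At each wavelength, subtract background from each line's mean, divide by copper's signal and multiply by copper's absorbance. Overlay the results on the cuvette shapes. Should nickel fit and ICG miss, retain your calibration and withhold that curve from your references.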